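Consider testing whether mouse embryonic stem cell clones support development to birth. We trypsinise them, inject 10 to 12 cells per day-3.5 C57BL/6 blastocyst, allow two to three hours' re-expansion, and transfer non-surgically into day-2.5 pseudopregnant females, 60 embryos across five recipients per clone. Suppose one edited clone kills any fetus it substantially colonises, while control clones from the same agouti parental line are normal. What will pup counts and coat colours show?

We expect fewer pups from the edited clone, and those born will be black or only slightly agouti. Each control clone should give very roughly 15 to 30 pups from 60 embryos, many with extensive agouti coats.

The coat reports ES cell contribution against the black C57BL/6 host. Injecting 10 to 12 competent cells colonises many embryos substantially, and with the edited clone these fetuses die. The survivors are those in which the injected cells were lost or contributed little, so the pup deficit should roughly match the number of strong chimaeras in the controls.

Might we be seeing simple failure to implant? Many transferred blastocysts do fail, and an occasional recipient carries nothing, but controls undergo the same injection and transfer, and five recipients per clone make it unlikely that bad transfers account for the whole deficit. Implantation also depends on the host trophectoderm, to which ES cells barely contribute, and random losses would not selectively remove agouti pups. We can therefore read small, mostly black litters beside healthy control chimaeras as the edited clone failing to support development to birth.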